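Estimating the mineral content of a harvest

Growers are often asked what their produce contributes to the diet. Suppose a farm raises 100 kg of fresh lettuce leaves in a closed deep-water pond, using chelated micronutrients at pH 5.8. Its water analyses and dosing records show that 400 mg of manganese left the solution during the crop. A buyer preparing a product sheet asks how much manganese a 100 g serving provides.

Dividing 400 mg among 1,000 servings gives 0.4 mg each, but this is only a ceiling. Plants sometimes contain all the manganese withdrawn from solution and sometimes less than half, even under these well-controlled conditions. No standard deduction covers that range. Subtracting root Mn does not solve the problem either, because the missing portion may be outside the plants altogether.

The serving value must come from tissue. Weigh representative heads fresh, divide them into young and mature leaves, and dry, weigh and analyze both groups. Both are needed because mature leaves may be two to six times as concentrated. Then calculate:

Mn per serving (mg) = Σ[dry mass (kg) × Mn (mg/kg)] × 100 / sample fresh mass (g).

If 1,000 g of fresh leaves contained 2 mg, a serving would provide 0.2 mg, and the water records would have doubled the claim. Published lettuce values vary too widely to settle the matter for one farm. Until its own leaves are analyzed, the farm can say only that this crop averages at most about 0.4 mg per serving.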